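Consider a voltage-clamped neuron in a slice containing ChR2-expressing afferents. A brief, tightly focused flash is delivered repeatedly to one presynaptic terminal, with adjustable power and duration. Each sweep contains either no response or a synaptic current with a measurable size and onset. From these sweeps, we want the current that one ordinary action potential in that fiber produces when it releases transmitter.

A quick average of successes at 50% failures can come out two to three times too small. To see why, define pulse energy as E = power × duration and write the mean response as

M(E) = [1 − F(E)] × q × n(E).

Here F is the failure fraction, q is the miniature amplitude, and n is the mean number of vesicles per success, assuming linear summation. Removing failures leaves

A(E) = q × n(E).

An electrode launches a full spike along the axon, so n is independent of stimulus strength. Weak photocurrent, however, is thought to depolarize the terminal slowly and admit less calcium. Then n approaches one, release is late and variable in onset, and A may be only about 40% of its unitary value. The desired quantity is therefore A where it no longer depends on E.

The procedure follows from this. Sample energies from below threshold upward, 80–100 times each, searching at least 10 ms to include delayed events. Plot F, A, latency and its SD individually, since M confounds size with reliability. Fit M with a sigmoid and compare sites using E/E50, where E50 gives half recruitment. Because E50 varies widely, every terminal needs its own curve. Read A at the lowest energy where A and F are both flat and onsets are early and tightly grouped. F need not reach zero.

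Since n can grow within one terminal, an initial rise does not imply two fibers, though a step beyond the plateau might. Isolation must instead be spatial. Use a spot near 10 µm, avoid excess energy that enlarges its effective area, and confirm with 2 µm displacements that responses end within about a diameter. Require TTX block, which shows only sodium channel dependence.

The calcium mechanism is inferred, and findings differ between laboratories. Test the argument in your preparation by comparing threshold successes with miniatures, and plateau successes with electrical responses.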